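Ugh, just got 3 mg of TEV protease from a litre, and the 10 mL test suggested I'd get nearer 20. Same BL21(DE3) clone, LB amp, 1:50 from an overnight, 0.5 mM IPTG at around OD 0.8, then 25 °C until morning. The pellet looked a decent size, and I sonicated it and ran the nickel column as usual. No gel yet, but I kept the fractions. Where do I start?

Start with a gel of whole lysate, insoluble pellet, cleared lysate, flow-through, wash and eluate. Load equivalent culture volumes, include the small test if you can, and look near 28 kDa for His-tagged TEV.

My best bet is poor expression through plasmid loss. A 1:50 inoculum carries over enough beta-lactamase to clear ampicillin quickly, and nonproducers still make a decent pellet.

- A weak band everywhere means poor expression. Use a fresh transformant, spin down a young starter and resuspend it in fresh medium with 100 µg/mL carbenicillin. Fill baffled flasks only a fifth to a quarter full, since aeration also suffers on scale-up.
- A strong pellet band suggests aggregation, common with TEV. A litre cools slowly, so cool it before adding IPTG and induce at 18 to 20 °C.
- A pellet lane resembling whole lysate suggests incomplete lysis. Resonicate on ice in 5 to 10 mL of buffer per gram.
- TEV in the flow-through or wash means poor capture. Reload onto fresh resin at pH 8 with 10 to 20 mM imidazole.

Next time, plate harvest cells with and without ampicillin, since far fewer colonies on ampicillin confirms plasmid loss. If your 20 mg estimate came from whole cells, it included insoluble protein, and a self-cleaving MBP fusion is the fallback for better solubility.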